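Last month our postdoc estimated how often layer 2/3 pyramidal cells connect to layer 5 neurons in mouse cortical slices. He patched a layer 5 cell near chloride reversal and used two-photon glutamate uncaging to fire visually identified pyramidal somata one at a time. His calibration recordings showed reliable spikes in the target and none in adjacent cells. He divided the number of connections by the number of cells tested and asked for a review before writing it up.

His analysis is appropriate, and he can write it up. Uncaging maps do read low when a one-photon flash excites a whole patch of tissue. Parvalbumin interneurons in that patch spike first and seem to stop nearby excitatory cells from reaching threshold, hiding different amounts of input in different layers. In that setting, briefly silencing the interneurons with halorhodopsin gives a better estimate.

Here, however, two-photon stimulation drove one pyramidal cell at a time. The calibration shows that the target fired and its neighbors did not, so there was no volley of interneuron spikes to hold the target back. Adding a virus and yellow illumination would cost weeks and should change little.

He should count a connection when a target produces repeatable, short-latency currents above the spontaneous background, and keep connected cells divided by tested cells as his estimate. The report should give the distances sampled and an uncertainty that accounts for many targets sharing one recorded neuron. It should also note that slicing severs some axons, so connectivity in the intact brain is probably higher.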